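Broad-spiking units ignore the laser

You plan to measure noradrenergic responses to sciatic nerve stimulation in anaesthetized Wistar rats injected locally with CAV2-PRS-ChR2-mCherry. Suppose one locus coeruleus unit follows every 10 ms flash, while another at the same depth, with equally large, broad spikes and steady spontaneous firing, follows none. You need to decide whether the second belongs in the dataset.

**Likely cause:** The flash is too short. Some opsin-expressing neurons in this nucleus respond slowly, probably because small photocurrents take longer to reach threshold. Expect brief-pulse criteria to reject a third to a half of light-excited units, although that estimate rests on few cells.

**Fix:** Lengthen the pulse before moving the electrode. Start with 1 s of 445 nm light at 20 mW, and keep the unit if its firing rises above baseline. Then try 5–100 ms pulses and log the duration it needs. Provided dopamine β-hydroxylase staining shows expression confined to noradrenergic cells, a unit needing 0.1–1 s counts as provisionally tagged. It is provisional because gap junctions, circuit input or heating could also raise its rate.

**Control:** Laboratories report differing results, so apply the long pulses to slices from your own preparation. Excitation of unlabelled neighbours would mean reporting slow units separately. Expect only labelled cells to be excited, and on that result include the second unit in the sciatic analysis if it passed the 1 s test.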